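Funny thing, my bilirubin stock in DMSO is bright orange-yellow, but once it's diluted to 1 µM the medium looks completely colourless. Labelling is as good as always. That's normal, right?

Yes, that's completely normal. Your stock is probably a thousand or more times as concentrated as the medium. At 1 µM, bilirubin has a peak absorbance of only about 0.05 over a 1 cm path, and less through the few millimetres in a dish, so you wouldn't expect to see any colour. UnaG binds it so tightly that this is still plenty, and your unchanged labelling is the best evidence that all is well.

Carry on as you are, keeping the stock frozen in small, dark aliquots and diluting it fresh on the day. You'd only need a new aliquot if the stock itself faded or turned green, or if labelling began to weaken.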